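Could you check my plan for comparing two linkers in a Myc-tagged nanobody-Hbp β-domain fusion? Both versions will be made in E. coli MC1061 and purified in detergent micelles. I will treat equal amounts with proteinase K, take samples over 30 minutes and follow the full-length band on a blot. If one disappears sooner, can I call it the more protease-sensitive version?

Yes. Band loss needs extra care when it is used to claim surface display on whole cells, because periplasmic SurA can be digested there while OmpA survives. Your proteins will be purified, so there is no envelope to cross and no location to infer. A periplasmic marker would add nothing.

Match the protein, detergent and enzyme concentrations, stop each sample with PMSF, and divide its full-length signal by that of a mock incubation. Report the version that declines faster as more sensitive to proteinase K under those conditions.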